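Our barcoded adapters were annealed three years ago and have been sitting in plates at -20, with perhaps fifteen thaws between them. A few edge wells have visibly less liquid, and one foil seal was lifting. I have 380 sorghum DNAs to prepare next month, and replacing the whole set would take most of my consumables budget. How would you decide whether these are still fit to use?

They are probably fine, since annealed adapters usually tolerate years at -20 and fifteen thaws. I'd decide with a small ligation test, concentrating on evaporation and possible cross-contamination under the lifted foil.

1. Thaw on ice, spin the plates before unsealing, and compare volumes again. Retire wells under the lifted seal, because mixed barcodes won't show on a gel.
2. Top up other low wells with nuclease-free water if you know what volume should remain. Otherwise, match them to normal wells by Qubit.
3. Digest one good sorghum DNA and ligate equal aliquots to the low wells and about eight normal ones, using fresh ligase buffer. Include a no-ligase control and, ideally, one freshly annealed adapter pair.
4. Amplify separately and compare traces. Accept wells giving the expected smear, little dimer and yields within about twofold of the good controls.

Replace or skip isolated failures. If all the old wells are weak, reanneal a few (95°C for two minutes, then cool slowly) and retest before ordering anything. If the fresh pair also fails, suspect the enzymes or buffer.

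If time allows, sequence your first plate shallowly to check every barcode before preparing the other three. Dispense all four plates' adapters in one session and reseal with fresh foil to spare the stocks further thaws.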